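A method that records every discrepancy as an event will add its own errors to the event count. In developing mouse cortex, for example, fluorescent spots marking nerve terminals can move within minutes. Comparing daily images scores each displaced spot as a disappearance and a birth, exaggerating turnover.

Crystallographic screens detect bound molecules as departures from an average map of the protein. Mobile loops also depart from that average, so crystals with nothing bound can yield apparent hits. In each field, the count means little until we know what uneventful material would give.

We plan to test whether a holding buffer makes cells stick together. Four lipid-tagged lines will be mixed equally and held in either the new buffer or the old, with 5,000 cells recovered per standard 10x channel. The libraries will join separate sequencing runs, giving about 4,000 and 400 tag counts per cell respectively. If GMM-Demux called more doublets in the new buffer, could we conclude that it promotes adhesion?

Again a discrepancy, the second tag, is being equated with an event, so false detections will count as adhesion just as moving spots count as turnover. The two arms also need not share an error rate. GMM-Demux and HTODemux have the particular property that, beyond an optimal depth, they can mislabel more and more singlets, probably by promoting contamination to signal. The deeper library could make a harmless buffer look sticky.

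Withhold the conclusion and reanalyse both arms with CellBouncer's demux_tags or deMULTIplex2, which are preferable above roughly 100 counts per cell. Also thin the deeper library to 10%, three times, to match depths. Loading alone predicts 4% doublets, or 3% between lines, and real adhesion should leave an excess that survives both changes. Before trusting a vanished excess, check that the new caller isn't reporting well under 3% or leaving many cells unassigned.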